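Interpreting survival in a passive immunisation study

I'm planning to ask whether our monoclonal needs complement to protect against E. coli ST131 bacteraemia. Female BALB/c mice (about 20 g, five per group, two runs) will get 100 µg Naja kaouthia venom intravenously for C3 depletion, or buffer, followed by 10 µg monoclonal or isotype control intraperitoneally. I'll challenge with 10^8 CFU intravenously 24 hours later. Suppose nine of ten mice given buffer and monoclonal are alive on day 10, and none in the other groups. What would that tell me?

The tempting reading is that removing complement abolished protection. Yet the venom-treated isotype controls are expected to die of infection anyway, so their deaths cannot reveal a lethal pretreatment.

That matters because the plan specifies Naja kaouthia venom, whereas the C3-depleting reagent is purified cobra venom factor, a minor component of it. Purified factor is generally tolerated, but whole venom contains paralysing neurotoxins. The planned 100 µg in a 20 g mouse is 5 mg/kg, roughly ten or more times the intravenous median lethal dose. These mice would probably die within minutes to hours, before challenge.

Even with purified factor, depletion could make the infection overwhelming regardless of how the antibody works. This is a smaller concern, but comparing bacterial loads between the depleted groups would help to assess it.

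As written, the result would show that the monoclonal protects buffer-treated mice and would say nothing about its need for complement. Whole venom should not be given. Confirm the reagent, use purified cobra venom factor at an established depleting dose, verify C3 loss at challenge, and include uninfected mice given factor alone. If those survive and protection still disappears, complement dependence would be supported.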